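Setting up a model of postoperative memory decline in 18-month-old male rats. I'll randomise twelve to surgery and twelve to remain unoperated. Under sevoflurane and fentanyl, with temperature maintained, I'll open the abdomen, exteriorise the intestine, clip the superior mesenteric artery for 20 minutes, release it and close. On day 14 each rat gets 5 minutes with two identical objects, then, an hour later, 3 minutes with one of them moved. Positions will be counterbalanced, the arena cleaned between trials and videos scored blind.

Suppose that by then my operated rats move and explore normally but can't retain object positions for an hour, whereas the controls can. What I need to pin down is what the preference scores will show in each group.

The object location task relies on a rat's spontaneous tendency to investigate whatever has changed. Because the two objects are identical and equally familiar, only memory of the earlier layout makes the moved one more interesting. A rat that remembers spends longer at the moved object, while a rat that has forgotten has no reason to favour either.

Preference is the time at the moved object divided by the time at both, so chance is 50%. The discrimination index is moved minus unmoved time, divided by the total, so chance is zero.

A liking for one corner could give a forgetful rat an apparent preference, but counterbalancing averages that out across the group, and cleaning removes scent cues. Since the operated rats move and explore normally, their scores won't be distorted by too little contact with the objects.

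The controls will therefore favour the moved object. As a rough estimate for rats of this age, expect a mean preference of 60–70%, or an index of 0.2–0.4. The operated rats will split their time about evenly, averaging near 50%, or an index near zero. Individuals will scatter on both sides of chance in a three-minute test, but forgetting will not produce a consistent preference for the unmoved object.

I'll compare the groups directly and also test each against chance. The expected pattern is controls above chance and operated rats at chance, with similar total exploration.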